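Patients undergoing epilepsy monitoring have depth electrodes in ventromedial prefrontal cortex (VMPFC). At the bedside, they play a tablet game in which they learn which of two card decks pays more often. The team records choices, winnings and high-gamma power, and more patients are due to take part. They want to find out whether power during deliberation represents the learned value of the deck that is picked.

**1. Why is the standard regression of power on chosen value insufficient?**

Patients feel surer when picking valuable decks, so activity tracking confidence can masquerade as value coding.

**2. What should change?**

Collect a 50–100% confidence rating after every pick, before the payout. Z-score ratings and chosen values within patient and run, enter both into one regression without orthogonalising, then test and compare their coefficients.

**3. What supports value coding beyond confidence?**

The value coefficient must stay significant in that joint model. If it does not, both signals might still coexist.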